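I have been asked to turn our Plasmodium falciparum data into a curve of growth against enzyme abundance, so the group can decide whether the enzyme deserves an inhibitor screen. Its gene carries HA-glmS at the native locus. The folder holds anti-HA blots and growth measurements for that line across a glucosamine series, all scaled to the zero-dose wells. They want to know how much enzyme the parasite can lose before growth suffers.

My horizontal axis must mean fraction of normal enzyme, but inserting the cassette may have shifted expression before any glucosamine was added. If it tripled, a two-thirds knockdown would merely restore normal levels, and we could wrongly discard the target.

Before fitting, I need stage-matched parent and tagged cultures, treated and untreated, assayed for growth and by targeted mass spectrometry, since anti-HA cannot see the parent's enzyme. I will divide each normalised abundance by the untreated parent's and plot growth against that. Until then, I cannot give them a threshold.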